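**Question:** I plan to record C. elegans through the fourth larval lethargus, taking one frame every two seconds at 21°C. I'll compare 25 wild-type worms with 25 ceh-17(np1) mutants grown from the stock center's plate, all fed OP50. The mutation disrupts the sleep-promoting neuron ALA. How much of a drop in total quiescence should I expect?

**Best answer:** Your comparison treats an inherited strain as wild type apart from its listed mutation. Strains collect unlisted changes over their history, and the effects get charged to whatever is being tested. The bacterial host Bacillus WB800, for example, has old cloning vector DNA in its chromosome, so it can test positive for a plasmid that it never received.

Your stock's unlisted change is the nonsense allele fln-2(ot611), and here the error happens to be a false negative. That allele, or another background variant, masks the loss of quiescence. Expect roughly normal totals, which could persuade you that ceh-17 is dispensable.

To see the deficit, check fln-2 by allele-specific PCR or sequencing in every strain, including the males you cross with. Backcross to verified wild type, confirm that np1 remains and ot611 is gone, and record the new line beside both original strains. It should sleep less. Plot each sleep bout against the preceding motion bout too. Wild type sleeps longer after longer activity, and both mutant lines should show an impaired relationship.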